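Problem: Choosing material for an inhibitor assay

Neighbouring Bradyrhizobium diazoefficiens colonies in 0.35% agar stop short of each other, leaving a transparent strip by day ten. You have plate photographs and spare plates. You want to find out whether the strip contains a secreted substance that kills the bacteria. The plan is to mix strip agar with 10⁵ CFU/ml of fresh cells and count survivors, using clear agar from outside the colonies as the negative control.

Likely complication: Both agar samples may contain more live cells than you intend to add. Expect roughly 10⁸ CFU/ml in the strip and 10⁷ at 4 mm beyond an outer edge. A thin agar layer can conceal many cells, and swimmers appear to travel ahead of visible growth. Extrapolating a steep decline from the edge can underestimate the outer count 100-fold. These residents would swamp your survivor counts.

Remedy: Count them first. Add 100 µl of agar to 900 µl of diluent, vortex for 30 seconds, shake for 10 minutes and vortex again. Plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶. After about five days, divide the mean count by the product of 0.02 ml and the total dilution.

For the assay, filter-sterilise an agar extract and confirm its sterility by plating. Prepare the negative control identically from an uninoculated plate. Also apply live/dead staining to strip agar and test it for outgrowth in fresh medium, since its cells may simply be suppressed. The densities above come from one strain, so rely on your own counts.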